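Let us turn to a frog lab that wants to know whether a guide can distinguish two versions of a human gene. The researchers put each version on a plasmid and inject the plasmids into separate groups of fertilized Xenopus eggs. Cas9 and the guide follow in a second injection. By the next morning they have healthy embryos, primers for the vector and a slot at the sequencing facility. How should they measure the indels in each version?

Ordinarily you would lyse whole embryos, but that also collects cytoplasmic plasmid, which probably never gets edited. Both versions could look untouched even if one is cut well in nuclei. So get the nuclei first. Homogenize cold, pellet, spin twice through one molar sucrose, and extract DNA from the final pellet. Plan on double your genomic dose of Cas9 and guide as well. This idea rests on limited zebrafish work and is untested in frogs, so clone a frog target you know is editable and check that both plasmid and chromosome show indels.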